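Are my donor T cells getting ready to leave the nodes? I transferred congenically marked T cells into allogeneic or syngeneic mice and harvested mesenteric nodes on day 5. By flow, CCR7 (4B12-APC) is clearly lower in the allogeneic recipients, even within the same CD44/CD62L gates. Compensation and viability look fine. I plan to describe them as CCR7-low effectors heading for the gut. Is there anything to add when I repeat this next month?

**Accepted answer:** Add an acid-washed aliquot from every mouse. Transfer can change nodal chemokine levels, and CCR7 with CCL19 bound stains poorly with 4B12. Your dim cells might have plenty of surface receptor and be receiving a strong signal to stay, which would reverse your interpretation.

The evidence is narrow and not every lab sees this, so treat the first step as your own test.

1. Load control cells with CCL19 on ice and check that staining drops. Expose them to ice-cold 0.2 M acetic acid containing 0.5 M NaCl for about 15–60 seconds. Pick the shortest time that rescues staining without compromising viability, lineage and congenic markers, or CCR7 on unloaded cells.
2. Chill the experimental suspensions from harvest onward. Warming lets ligand detach and internal receptor return, mixing up the explanations you want to separate.
3. Make acid and mock aliquots for each recipient in both groups, with a fluorescence-minus-one control for each aliquot.
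4. Apply the timed wash before any antibody. Quench straight away in excess cold buffered medium, then wash twice.
5. Use one staining mix, including viability dye, throughout. Stain cold if it is bright enough.
6. Calculate the background-subtracted median, S, in equivalent donor subsets. Use 1 − S(mock)/S(acid) as an approximate masked fraction per animal. Show both signals and test the group-by-wash interaction, keeping aliquots paired by mouse.

Look closely at which group moves. Allogeneic cells rising to meet washed syngeneic cells points to occupancy, and you should describe the dim staining as consistent with that. Syngeneic cells dropping points to acid injury. If a difference survives, investigate internalization and reduced synthesis with permeabilized staining and mRNA. Either can accompany masking, and stripping reveals only surface receptor.

Finally, confirm the cause by measuring CCL19 or removing its source. Even proven occupancy does not establish retention, so count donor cells in nodes and gut, or measure egress.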